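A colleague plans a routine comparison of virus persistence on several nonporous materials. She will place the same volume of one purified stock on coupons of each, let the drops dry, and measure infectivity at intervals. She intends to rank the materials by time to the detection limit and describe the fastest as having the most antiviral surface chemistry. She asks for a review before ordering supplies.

The ranking would describe what happens to those drops, but the chemistry claim needs more. Drops run wider on wettable materials, leaving fewer infectious units on each square millimeter. For purified influenza virus or feline calicivirus on plain glass, that density governs survival, and a tenfold larger area cuts it about fivefold. My bet is that it contributes on wettable coatings as well. I doubt it's everything: between contact angles of 20° and 60° it predicts about twofold, whereas agent-free coated glass in cool, humid air differs by roughly five- to tenfold. Drying speed, chemistry and poor recovery are my other suspects.

I would amend the plan as follows.

1. Photograph drops with a scale on every material and time their drying. Report density as concentration × volume / wetted area.

2. If footprints differ, take the most and least wettable materials and test a low-risk surrogate with both identical and density-matched drops. This is the essential addition. Matching is my first try, and I couldn't tell you how much of the gap it will remove.

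3. To match, either wet the same marked area with the same dose and volume, or use concentration = target density × footprint / drop volume. The second option does not equalize drying times.

4. Measure recovery just after drying, so that virus left stuck on a coupon isn't mistaken for later decay.

5. Follow survival under fixed conditions. One workable setup is 2 µL containing 10⁵ median tissue culture infectious doses before adjustment, at 25 °C and 50% relative humidity. Sample from deposition until nothing is detectable.

6. Fit log titer against log time, omitting time zero. Report when each curve reaches a shared detection limit, with confidence intervals.

A gap that closes on matching points to spreading. One that remains with equal recovery points to drying or the material.

She should order extra coupons for this check, and proceed with identical drops alone if the footprints prove similar.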